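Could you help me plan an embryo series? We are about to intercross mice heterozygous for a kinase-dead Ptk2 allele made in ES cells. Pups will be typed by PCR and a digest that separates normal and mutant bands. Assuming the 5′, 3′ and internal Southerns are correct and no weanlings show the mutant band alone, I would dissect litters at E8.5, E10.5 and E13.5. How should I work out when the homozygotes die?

Measure the copy number of the mutated exon in the parents and living pups before you set up timed matings. A targeted chromosome can keep a normal copy within a tandem duplication tens of kilobases long. Southern fragments report only local structure and can still be correct. Homozygotes then retain the normal band, so your digest would call them heterozygotes, and you could be searching for deaths that never occur.

1. Collect DNA from the breeding parents, their carrier pups and wild-type littermates. The original ES clone is no substitute, since a duplication could arise after it was tested.

2. Run quantitative or digital PCR with an assay that detects the normal and mutant exon equally. Include a reference on another autosome.

3. Calculate copy number as 2 × (target/reference in the carrier) ÷ (target/reference in wild type).

4. Read the parents first, as they are known heterozygotes. A clean allele gives two copies, with normal and mutant at 1:1. A retained normal copy gives three, at 2:1.

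5. Repeat any abnormal result on fresh DNA. If the parents again have three copies, retype the pups by dosage. Wild types will have two, heterozygotes three and homozygotes four. Pups with four are your missing class, alive and still carrying normal sequence.

6. Let the parents' result decide the project. If they have three copies, cancel the dissections and derive a line from another clone, or characterize this allele fully, because survival with a normal copy cannot tell you whether kinase activity is essential. If they have two, trust the digest and collect your three stages. Count genotypes and resorptions, compare homozygotes with the expected quarter, and concentrate further dissections on the interval in which they become abnormal or disappear.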